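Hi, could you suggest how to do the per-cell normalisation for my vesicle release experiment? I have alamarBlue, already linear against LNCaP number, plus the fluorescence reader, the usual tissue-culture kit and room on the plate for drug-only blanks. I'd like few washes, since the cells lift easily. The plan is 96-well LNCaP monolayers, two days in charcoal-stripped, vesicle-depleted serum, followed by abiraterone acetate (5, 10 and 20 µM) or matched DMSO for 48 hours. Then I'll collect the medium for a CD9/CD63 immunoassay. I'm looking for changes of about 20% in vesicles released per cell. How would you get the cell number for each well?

AlamarBlue is attractive here because it needs no washes and is already linear with LNCaP number. But that calibration holds for cells in one metabolic state. The signal is cell number multiplied by reducing activity per cell, and I have no reason to assume that the second term survives 48 hours of abiraterone acetate. Androgen signalling regulates LNCaP metabolism, and 5 to 20 µM leaves room for off-target effects even in stripped serum.

If treated cells reduced the dye 17% more slowly, unchanged vesicle release would appear as a 20% increase per cell. It could even look convincingly dose-dependent. Drug-only blanks would be clean, because they detect chemical or optical interference and contain no cells whose metabolism could shift. Matched DMSO takes care of the solvent but leaves this problem untouched.

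Crystal violet and sulforhodamine B need repeated washing, which could preferentially remove treated cells. Total protein follows cell size and picks up residual serum. Trypsinising and counting every small well would probably be too noisy for a 20% effect.

DNA content avoids most of this and suits your reader. It does vary with the cell cycle, but two days of steroid deprivation should already have shifted the population towards G1, leaving less room for a further drug-induced shift. Dead cells remain a risk, since they can contribute DNA while also shedding CD9/CD63-positive material, and no denominator would correct that.

I would use a no-wash DNA assay on the same wells. Gently collect the medium, leaving the same small volume over each monolayer, and freeze the plate. Thaw it, add lysis buffer containing a sensitive green DNA dye such as CyQUANT GR or PicoGreen, and read against known LNCaP numbers prepared in the same residual medium. Divide each well's vesicle signal by its cell equivalent. As the one precaution, count trypan blue-positive cells, including floaters, in sister wells at each dose. If death clearly exceeds that in DMSO, leave that dose out of any claim about release per cell.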